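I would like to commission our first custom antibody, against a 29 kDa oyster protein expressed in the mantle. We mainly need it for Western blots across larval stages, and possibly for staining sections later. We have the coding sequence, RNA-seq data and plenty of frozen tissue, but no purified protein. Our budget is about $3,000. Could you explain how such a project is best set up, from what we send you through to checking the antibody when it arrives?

I would raise a polyclonal in two rabbits against recombinant protein, then affinity purify it. At 29 kDa, the protein is a good size to express in E. coli, and having many epitopes improves the odds for both blots and sections. This often fits within $3,000 and takes four to five months, but get a quote that includes gene synthesis, expression and purification.

Send the coding sequence, the species, your intended applications and the sequences of any close paralogues. You don't need to send tissue. First check your RNA-seq or run RT-PCR to confirm that larvae express the same isoform, since larval and adult shell formation use substantially different genes.

The antigen should omit any signal peptide, transmembrane segments and repetitive regions, and carry only a small His tag. About 3 to 5 mg usually covers immunisation and purification, and insoluble protein is acceptable. If expression fails or paralogues are very similar, use two unique peptides of about 15 residues coupled to KLH. Ask about another carrier if you can, because KLH is molluscan and antibodies against it may cross-react with oyster tissue.

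Before immunisation, screen preimmune sera from several rabbits on your extracts and choose the cleanest two. A typical schedule is four injections over ten to twelve weeks. Blot the test bleed yourself before approving the final bleed, because a high ELISA titre doesn't guarantee recognition in tissue. Ask for each rabbit's antibody separately, plus preimmune serum and spare antigen.

On arrival, blot 1 to 10 ng of antigen beside 20 to 30 µg of mantle, larvae and a low-expressing tissue, starting at 1 µg/ml of antibody or 1:1,000 serum. Look for a band that follows the expected expression and is absent with preimmune serum, and consider faint bands as well as the strongest. Secreted mantle proteins often run at unexpected sizes, and even a His tag can shift the antigen more than its mass predicts, so don't choose a band just because it runs level with the antigen. Agreement between rabbits helps only a little, since the same antigen can raise the same cross-reaction in both. Immunoprecipitation with mass spectrometry of each candidate band gives stronger confirmation, as does a second antibody to a non-overlapping region if funds allow. Freeze aliquots, and validate staining separately, ideally against in situ hybridisation.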